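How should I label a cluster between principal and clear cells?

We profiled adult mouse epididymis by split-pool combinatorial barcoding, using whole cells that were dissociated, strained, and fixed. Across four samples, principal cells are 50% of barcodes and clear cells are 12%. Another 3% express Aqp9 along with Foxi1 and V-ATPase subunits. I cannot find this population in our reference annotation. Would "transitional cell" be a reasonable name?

Best answer: Two cells that remain joined travel through every barcoding round together and receive the same barcode. Your kit's low collision rate describes unrelated cells taking the same route by chance, so it says nothing about these pairs. In dissociated epithelia, attachment can bring estimated doublet rates near 30%, and neither straining nor sorting guarantees removal. Clear cells sit among principal cells, which makes your cluster a suspect.

For a rough check, divide the mixed fraction by twice the product of the parent fractions: 0.03 / (2 × 0.50 × 0.12) = 25%. That is a believable overall rate. It assumes random pairing and runs high when pairing is preferential or the mixed cluster is large. An extreme answer should send you back to dissociation quality, ambient RNA, and possible real cells within the cluster.

Now recluster each sample without integration. Score cell cycle first, and retain proliferating groups marked by genes such as Mki67. Then look for four signs.

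1. The cluster matches an artificial pair. Take the mean normalized profile of each parent, average the two equally, and correlate the result with the cluster's mean. Look for 0.99 or higher, and a better fit than either parent gives alone.
2. It has more UMIs and detected genes than either parent.
3. No markers set it apart from both parents.
4. It collects the DoubletFinder calls. Begin with an expected rate of 20% and pN = 0.25, choosing each sample's pK by parameter sweep.

Drop it only when all four agree, and record it as putative doublets. Afterward, pool the cleaned samples and screen again at 10% for smaller doublet clusters.

The evidence is computational and the thresholds are practical conventions, so a rare intermediate remains possible. Ordinary counts or unique markers are reasons to keep the cluster. Check whether it persists under a different digestion and agrees with any available lineage tracing. I would use "transitional" only after also seeing both programs inside single cells in stained sections.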